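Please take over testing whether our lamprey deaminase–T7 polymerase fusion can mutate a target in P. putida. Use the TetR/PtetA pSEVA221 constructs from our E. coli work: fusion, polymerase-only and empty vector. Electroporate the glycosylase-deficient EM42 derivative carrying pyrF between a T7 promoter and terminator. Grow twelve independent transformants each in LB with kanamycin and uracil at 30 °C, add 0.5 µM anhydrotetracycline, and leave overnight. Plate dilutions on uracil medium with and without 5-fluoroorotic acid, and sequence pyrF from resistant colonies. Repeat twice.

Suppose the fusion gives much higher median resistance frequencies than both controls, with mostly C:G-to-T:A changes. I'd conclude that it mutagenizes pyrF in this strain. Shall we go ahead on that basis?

What else could give us more resistant colonies with that mutation spectrum? The host is the first candidate. Without uracil glycosylase repair, spontaneous cytosine deamination already favors C:G-to-T:A changes, so the spectrum alone would prove little. However, both controls share that background. Heavy T7 transcription could also expose single-stranded DNA to damage, but the polymerase-only arm covers that. A large excess over both points toward the deaminase.

Next we should consider moving the constructs from E. coli. The RK2 origin in pSEVA221 works in P. putida, and the plasmid supplies its own TetR. Expression may be leakier in this host, allowing mutations before induction, but those would still be caused by the fusion. An early mutation could dominate one culture, although it is unlikely to drive the median of twelve independent transformants. Expression might also slow growth, but plating without 5-fluoroorotic acid accounts for differences in viable counts.

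The selection itself could mislead us if mutants starved before plating or resistance arose elsewhere. Uracil in the broth and plates supports pyrF mutants, and sequencing tells us whether resistant colonies actually carry changes in the target. Leftover PyrF enzyme could kill newly mutated cells on the selective plates, but that would tend to understate the effect.

Finally, the deaminase might act throughout the chromosome as well as behind the T7 promoter. These controls cannot distinguish targeted from general mutagenesis. That would matter if we claimed specificity, but the proposed conclusion is only that the fusion mutagenizes pyrF in this strain, which holds either way.

We should go ahead as planned. If the fusion gives much higher median frequencies than both controls, with mostly C:G-to-T:A changes in pyrF, I would be quite confident in your reading and consider the risk of an artifact low.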